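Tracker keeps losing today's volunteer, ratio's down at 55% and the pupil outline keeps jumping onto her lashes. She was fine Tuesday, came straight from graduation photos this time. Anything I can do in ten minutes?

It's very likely mascara or eyeliner from the photos. Both can look as dark as the pupil in infrared, so the tracker locks onto the lashes. Ten minutes should be enough.

1. Ask whether she's wearing eye makeup and would mind removing it, checking first that she has no more photos today. Have her hold a pad soaked in eye makeup remover or micellar water on each closed eye for 20 to 30 seconds, then wipe the upper and lower lashes and lid margins. Waterproof mascara needs an oil-based remover. Plain water tends to smear it, so ask around for makeup wipes if you have nothing.

2. Ask about false lashes and contact lenses at the same time. She can peel off strip lashes, but leave extensions alone. Lenses should come out before she uses remover, and cosmetic ones should stay out.

3. If the makeup has to stay, adjust the chair or camera so it looks up at her eyes from slightly lower, under the upper lashes. Brighter room lighting can help by shrinking the pupil away from them, but don't change it if you're measuring pupil size. If your software allows, adjust the pupil threshold, tighten the search area to exclude the lashes, or track only the better eye.

4. Save the last three minutes to recalibrate, validate and record a 30-second test. Watch the eye image as she looks at all four corners, especially the bottom ones, where the lids drop. Go ahead if the outline stays on the pupil and the ratio meets your usual cutoff, or about 85 to 90% if you don't have one.

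If it still jumps, rebook her, since Tuesday shows she tracks well and fits to the lashes can be logged as valid data. Flag whatever you've already recorded today for the same reason. For future sessions, put "no eye makeup" in the reminder message and keep remover and pads by the tracker.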